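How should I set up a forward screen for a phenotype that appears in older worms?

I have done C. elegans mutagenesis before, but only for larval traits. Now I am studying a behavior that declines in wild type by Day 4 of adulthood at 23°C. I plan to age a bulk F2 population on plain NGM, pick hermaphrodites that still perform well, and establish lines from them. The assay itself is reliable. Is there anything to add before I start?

Yes, add a one-day FUdR pulse early on and young males after selection. Day 4 hermaphrodites have used most of their self-sperm, so simply singling them will leave many empty plates. Mating alone recovers some offspring, but pulsed animals give more. People tend to miss this because they assume that any FUdR causes permanent sterility.

At your temperature, with the clock starting at egg preparation, do the following.

1. Bleach gravid F1 adults and put the F2 eggs on seeded NGM without drug.
2. Move them to 25 µM FUdR at 48 hours.
3. Wash them back onto seeded, drug-free plates at 72 hours. Do not skip this withdrawal.
4. Select at 144 hours, without using sodium azide.
5. Mate the pooled picks with unmutagenized Day 1 males.
6. Pulse and select their F2 in the same way. Waiting two generations lets recessive mutations become homozygous again.
7. When the population is clearly better than wild type of the same age, isolate 8 to 16 animals and retest their lines on Days 4 and 5.

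Next, test young adults with a stimulus that gives a half-maximal response, which exposes mutants that are just better at all ages. Check lifespan and self-reproductive span for a general delay in aging.

The fertility benefit is not widely replicated, and this dose and timing may not be the best. Before committing, set up four groups of wild type, receiving the pulse only, males only, both, or neither. From Day 4, count live offspring per hermaphrodite and how many hermaphrodites produce any, and use that to decide how many picks you need.

Do not assume a benefit from longer exposure, treating younger larvae, or mating after Day 4. If you change temperature, aim for late L4 to young adult and redo the pilot. The drug may also confound germline or DNA replication phenotypes.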